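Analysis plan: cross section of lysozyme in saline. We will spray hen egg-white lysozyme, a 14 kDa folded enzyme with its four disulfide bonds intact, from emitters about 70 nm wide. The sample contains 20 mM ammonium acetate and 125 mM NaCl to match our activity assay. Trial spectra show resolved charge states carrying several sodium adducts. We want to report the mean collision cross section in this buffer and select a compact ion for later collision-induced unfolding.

We will keep the saline buffer. Salt depletes compact ions when a disordered chain is held together by attraction between oppositely charged regions, because screening lets that chain expand before spraying. Lysozyme has a stable, disulfide-linked fold, so that mechanism does not apply and there is no reason to lower the ionic strength.

Using constant, gentle source settings, we will record mobility for every charge state, normalise each cross section distribution to unit area, weight it by its share of the intensity, and sum. We will report the mean across replicates and select an intense, low-charge ion with compact measured mobility.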